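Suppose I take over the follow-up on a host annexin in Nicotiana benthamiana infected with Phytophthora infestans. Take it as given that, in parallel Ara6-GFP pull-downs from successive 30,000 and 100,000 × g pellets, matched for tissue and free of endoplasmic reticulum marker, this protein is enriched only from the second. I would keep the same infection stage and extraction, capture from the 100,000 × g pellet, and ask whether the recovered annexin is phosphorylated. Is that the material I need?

Leaving out the 30,000 × g pellet makes me pause, because in these leaves it is the main source of tagged RXLR effectors that co-purify with Ara6. If I were after Pi04314, going straight to the last pellet would give me a weak pull-down. I would also distrust a choice based on vesicle size or crude blots, since bait and effector show up in both pellets before capture.

Here, though, the choice rests on the annexin itself, recovered on beads, with both fractions compared fairly. That is exactly the evidence I would ask for, and I am changing neither the biology nor the preparation. Where the effectors are best recovered doesn't overrule it.

So I'll leave all the earlier spins in place, including the one at 30,000 × g, to make sure I collect the same fraction. I'll check an aliquot of eluate for bait, annexin and endoplasmic reticulum marker as routine. The phosphorylation analysis will go ahead on captures from the 100,000 × g pellet.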